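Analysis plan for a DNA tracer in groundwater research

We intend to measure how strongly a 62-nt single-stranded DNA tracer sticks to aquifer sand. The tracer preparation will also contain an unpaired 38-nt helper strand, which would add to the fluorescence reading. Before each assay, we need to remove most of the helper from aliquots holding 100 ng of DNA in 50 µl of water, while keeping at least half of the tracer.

The strands differ by 24 nt, and the assay does not demand complete removal. That makes bead selection with isopropanol suitable, even though both are too short for a conventional SPRI cleanup to distinguish.

On SPRIselect beads at 7.5% PEG, half recovery requires roughly 39% isopropanol for 58 nt and 48% for 37 nt. We will work between those values. Since our lengths differ slightly, their exact recoveries need measuring.

Each strand will be tested alone with 87 µl of bead suspension containing 20% PEG and 95 µl of pure isopropanol, which gives 41%. Flanking tests will use 77 and 78 µl for 38%, and 101 and 119 µl for 44%. Recovery will be calculated as eluted mass divided by input mass, both measured by fluorometry.

More isopropanol will retain more tracer but also more helper. We will therefore choose the lowest concentration that keeps at least half of the tracer. Provided it removes most of the helper, all aliquots will be purified that way without PAGE.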